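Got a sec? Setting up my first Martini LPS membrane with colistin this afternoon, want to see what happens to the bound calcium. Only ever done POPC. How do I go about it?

Build the membrane in CHARMM-GUI Martini Maker or insane, equilibrate it alone, and add colistin afterwards. Find your colistin parameters first, because they must match the LPS force field and Martini 2 and 3 can't be mixed. Check that the ring is closed, the tail is present and the charge is +5. A published polymyxin B model is a good starting point, as they differ by one residue.

Use a patch about 12 nm across, with rough LPS outside and roughly 90:10 POPE:POPG inside. Re LPS equilibrates faster, while Ra gives you the full core. Match the leaflets by area, which means around three phospholipids per LPS. Neutralise the LPS with calcium, add 150 mM NaCl, and leave at least 4 nm of water on each side.

Minimise, then step up from 2 fs to 10 fs while releasing restraints, moving to 20 fs only if stable. Run at 310 K and 1 bar with semi-isotropic coupling and the electrostatics settings published for your model. LPS moves far more slowly than POPC, so allow 2 to 5 µs for the area and calcium contacts to settle. Getting that running is a good afternoon's work.

Next, place about one colistin per ten LPS, 2 nm above the sugars, with chloride to balance. Add a flat-bottomed restraint so they can't cross the periodic boundary and bind the inner leaflet. Run three repeats of 5 to 10 µs, plus colistin-free controls. Track calcium density along the membrane normal and count calcium and colistin contacts with phosphates, using the first minimum of each radial distribution function as the cutoff, usually around 0.6 to 0.7 nm.

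In Martini 2, local calcium loss can freeze nearby sugars, ions and water. Colistin encourages this, so calcium can look more tightly bound. Over the last microsecond, compare phosphate root mean square fluctuations and time-averaged lateral density maps of calcium, core sugars and headgroup water with your controls. Lower fluctuations and sharp spots, especially in water, indicate freezing. It may be an artifact, so if you see it, check the calcium trend atomistically.

Don't be surprised if colistin sits on the sugars and little calcium leaves. If so, and nothing has frozen, try Re LPS or start it beside the phosphates. Martini treats calcium crudely, so read any displacement as qualitative and backmap to CHARMM36 if you need coordination detail.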